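A little too much Smad6 mRNA, and ciliary band identity spreads over a sea urchin embryo's whole outer layer. Low doses inhibit BMP signalling and expand that tissue on just one side. Higher doses also silence targets of Nodal, another signal restraining it, probably because the pathways use related machinery.

What I take from this reading is that an inhibitor reaching two processes that push the same way makes its nominal target look too powerful. The embryologists catch this by watching the second process directly.

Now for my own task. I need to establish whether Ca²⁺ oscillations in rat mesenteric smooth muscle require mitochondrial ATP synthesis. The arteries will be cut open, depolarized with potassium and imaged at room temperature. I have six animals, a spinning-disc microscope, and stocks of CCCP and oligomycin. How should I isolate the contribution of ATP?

CCCP collapses membrane potential as well as stopping synthesis, so I would naturally lean on oligomycin as the selective tool. That makes it my Smad6, with ATP synthesis as BMP. My Nodal is redox balance: a blocked synthase keeps the respiratory chain reduced, and the resulting reactive oxygen species (ROS) can quieten oscillations. I would overrate ATP. Unlike the embryologists, I can't count on titration, since this side effect follows from hitting the intended target.

Oligomycin can therefore match CCCP for a different reason. Not every lab finds this, so I'll test it. Vehicle, oligomycin (1 µM, twenty minutes) and CCCP (1 µM) will each be run with and without 10 µM MitoTEMPO, a mitochondrial antioxidant, alongside total ROS and superoxide measurements. Relief of oligomycin's effect alone would indicate separate mechanisms. If inhibition persists, I'll confirm that ROS stayed down, and then measure ATP.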